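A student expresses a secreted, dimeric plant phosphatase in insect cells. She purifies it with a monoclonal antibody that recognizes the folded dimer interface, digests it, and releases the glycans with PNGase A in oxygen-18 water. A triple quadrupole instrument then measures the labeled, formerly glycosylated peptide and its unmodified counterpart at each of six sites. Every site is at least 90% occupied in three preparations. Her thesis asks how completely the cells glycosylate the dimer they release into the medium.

**Question 1. Do her data answer the thesis question, at least for sites far from the interface?**

No. They describe the dimers that the antibody captured. An antibody that depends on conformation or glycans selects a subpopulation of whole molecules, which can differ from the rest at any site. Occupancy can be inflated by around 20 percentage points or more even far from the epitope, so 10% vacancy could really be 30% or more. Missing glycans may accompany folding defects that weaken binding, although this is unproven. Isotope labeling cannot recover molecules lost during purification, and all three preparations share the same selection.

**Question 2. What should she do to describe all secreted dimer?**

She should express a His-tagged construct in at least two independent productions and split each harvest. One portion goes over the antibody. The other goes over nickel resin and then through size exclusion, because the tag also captures monomers and aggregates. She should check the dimer peak on a native gel, remembering that correct size does not prove native folding.

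After processing both portions identically, she calculates occupancy at each site as labeled signal / (labeled signal + unmodified signal). She compares each site's difference between routes with its variation between productions, since an average could hide a few affected sites. The tag-purified values answer her question, and every figure should name its route.

**Question 3. How can she check the result, and what limits remain?**

She can analyze dimers from the antibody flow-through. If the antibody captures a fraction f of dimers, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

Evidence for the size of this bias is thin, and an antibody hindered by a glycan could reverse it, so no fixed correction is justified. Without new material, she should report her values for antibody-bound dimer and say that overall vacancy may be substantially higher. Neither route sees protein degraded before secretion.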